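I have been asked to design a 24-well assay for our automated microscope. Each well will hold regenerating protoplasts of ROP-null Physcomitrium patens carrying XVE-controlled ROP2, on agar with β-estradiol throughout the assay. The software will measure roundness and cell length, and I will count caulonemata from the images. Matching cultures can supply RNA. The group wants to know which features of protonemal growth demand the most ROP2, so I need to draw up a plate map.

Most people would fill the six columns with solvent and a tenfold ladder starting at 1 nM, then plot shape against transcript level. That risks putting every transition between the first two columns. Continuous ROP2 induction can give some polarity at 0.02 nM, sporadic tip growth at 0.2 nM, some caulonemata at 0.4 nM and almost normal plants at 0.9 nM. These processes need different total amounts of ROP, and that remains so in a well.

My columns will be zero, those four doses and 1 µM. I need the last because some lines only reach full induction there. Three rows will hold the rescue line, and the fourth will hold wild type, half on solvent and half on 1 µM.

One workable preparation is to preculture on 1 nM, isolate protoplasts and regenerate them for two days on PRMB. I will then move them to BCDA, with estradiol added after autoclaving and DMSO matched across wells. Imaging comes five days after isolation. I must confirm that the uninduced wells return to the null phenotype.

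The images will set the low thresholds. Up to 0.4 nM, transcripts can hover near the detection limit, and I expect the increments are simply too slight for RT-qPCR to tell apart. Reproducibly separated values from my matching cultures would change my mind.

I will compare RNA at 0.9 nM and 1 µM before calling a plateau, dividing transgene abundance by the wild-type sum for all ROPs. That also helps me interpret small plants, since about thirty times the normal total impairs growth.

If the low columns differ, plate two will try narrower intervals at the boundaries. If the last column adds RNA or rescue, it will cover 1 nM to 1 µM. I will start with this six-column map and rank the features by the dose at which each appears.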